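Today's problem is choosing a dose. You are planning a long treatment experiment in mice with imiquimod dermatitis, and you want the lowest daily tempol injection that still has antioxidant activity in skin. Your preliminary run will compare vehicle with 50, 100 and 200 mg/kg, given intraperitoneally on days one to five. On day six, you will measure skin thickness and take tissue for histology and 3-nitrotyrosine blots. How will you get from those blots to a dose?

Most people would plot the day-six signal against dose and look for where it levels off. They could easily get a flat line and conclude that even the top dose is too low. Yet at 200 mg/kg, nitration drops within half an hour and is back at diseased levels a day later, although daily treatment reduces macrophage influx. The curve would have been drawn after the effect had gone.

So build your curve from skin taken 30 minutes after an injection. On day six, measure thickness, then give each mouse its assigned dose or vehicle. Space the injections to keep that interval identical, match the time since cream application, and freeze the skin at once. Normalize each whole lane to GAPDH, confirm that disease raises the signal above healthy controls, and then compare each dose with vehicle.

The lowest dose that clearly suppresses the signal is your candidate, to be weighed alongside histology. The timing rests on limited evidence and may shift with dose, so check your candidate at early, intermediate and pre-dose times.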